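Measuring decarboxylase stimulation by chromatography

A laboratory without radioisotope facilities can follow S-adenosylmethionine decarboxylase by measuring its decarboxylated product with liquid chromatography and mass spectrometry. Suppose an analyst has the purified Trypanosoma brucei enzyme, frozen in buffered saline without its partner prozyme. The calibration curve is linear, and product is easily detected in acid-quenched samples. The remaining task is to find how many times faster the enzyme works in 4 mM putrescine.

The customary design puts substrate and activator in a vial and starts the clock when enzyme is added. Its weakness is that this enzyme seems to respond to putrescine gradually, even when the activator is abundant. The product peak then records an average over a period of incomplete activation. A better detector cannot correct this, because the delay occurs in the vial.

Reverse the order of addition. Combine enzyme with 4 mM putrescine, prepare a matching vial with buffer, and keep both closed at 37°C for about two hours. Only then introduce a small volume of warm substrate, keeping the activator concentration constant. Quench while product is still accumulating linearly, subtract blanks, and divide the stimulated rate by the control rate.

The two-hour period rests on a reported observation that stimulation becomes maximal while basal activity is unaffected. It is not a proven minimum. To test it, vary the wait from zero to three hours. The stimulated rate should level off and the control should stay flat, since a declining control would exaggerate the ratio.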